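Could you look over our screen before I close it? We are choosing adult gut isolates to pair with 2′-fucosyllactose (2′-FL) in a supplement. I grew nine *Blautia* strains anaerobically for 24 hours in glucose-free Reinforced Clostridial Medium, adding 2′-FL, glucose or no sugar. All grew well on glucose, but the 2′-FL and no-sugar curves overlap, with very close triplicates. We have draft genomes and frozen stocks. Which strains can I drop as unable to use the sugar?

Keep all nine as "undetermined" for now, because the basal medium can hide use. *Clostridium perfringens* can look negative in your broth yet consume 2′-FL in yeast-Casitone medium. Your triplicates would all share that bias, and glucose cannot expose it, since 2′-FL needs additional enzymes or transporters.

1. Search the genomes for an intact GH95 1,2-α-fucosidase. Before trying further media, check both for a secretion signal peptide and for a fucosyllactose transporter, including its binding protein. GH95 with either feature makes the medium a serious suspect. An intracellular enzyme without the transporter does not.

2. Run your present broth alongside yeast-Casitone medium, which is YCFA without fatty acids. It contains 10 g/L Casitone and 2.5 g/L yeast extract, plus bicarbonate, cysteine, salts, haemin and vitamins. This is the most important change.

3. Use 1% 2′-FL. Give each medium no-sugar, glucose and uninoculated controls, and include a known user.

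4. Read growth for 48 hours to catch lagging strains. Within each medium, subtract the area under the no-sugar curve from the area with 2′-FL, and judge the difference against replicate variation.

5. Run supernatants on thin-layer chromatography, even where growth looks negative, beside uninoculated medium and standards of 2′-FL, lactose and fucose. If both products accumulate, you have shown only cleavage. Fucose alone is compatible with use of the lactose portion.

6. Compare acetate and other fermentation products with the no-sugar cultures.

Call a strain a user if sugar loss accompanies extra growth or fermentation in either medium, and state the medium and extent. If the sugar stays intact in both while the known user consumes it, write "use not detected" and list the conditions.

The evidence for this medium effect is narrow and its cause is unknown, so only your retest can tell whether it applies to *Blautia*.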